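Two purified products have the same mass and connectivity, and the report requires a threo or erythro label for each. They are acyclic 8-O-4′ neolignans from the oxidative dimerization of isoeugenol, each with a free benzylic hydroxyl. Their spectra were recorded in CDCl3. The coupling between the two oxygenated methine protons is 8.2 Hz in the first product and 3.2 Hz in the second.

These are classical neolignan alcohols in chloroform, which is the setting the usual coupling rule was made for. Assign the first product as threo, since it falls within 7–9 Hz, and the second as erythro, since it falls within 3–4 Hz.

The rule does break down for acyclic 8-O-4′ stilbene dimers in DMSO-d6. There, both isomers give around 6 Hz, probably through conformational averaging, and erythro is easily mistaken for threo. Such pairs call for a comparison of their C-7′ and C-8′ shifts, followed by a check in acetone-d6. Your samples present no such difficulty, and their widely separated couplings show that the two isomers retain distinct average geometries. There is no need to change solvent or rely on small carbon shift differences.

As always, confirm that the splitting you measured is between the two methine protons, since the benzylic proton can also couple to the hydroxyl. Then report each label with its coupling and solvent. The labels describe relative configuration only.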